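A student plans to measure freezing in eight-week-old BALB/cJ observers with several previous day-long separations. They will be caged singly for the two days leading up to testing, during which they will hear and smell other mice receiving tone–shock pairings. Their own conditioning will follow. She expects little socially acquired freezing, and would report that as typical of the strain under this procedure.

**When does housing distort such a result?**
Young C57BL/6J observers with earlier 24-hour isolations freeze less after about two days alone, mainly during their own conditioning. That can pass for weak learning in the strain.

**Does that apply to her mice?**
No. Hers are BALB/cJ, which show little socially acquired freezing even when housed together. Two days of isolation does not change their freezing.

**What should she do?**
She should proceed, compare against her usual tone-only controls, and report a weak response as typical of BALB/cJ in this procedure.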